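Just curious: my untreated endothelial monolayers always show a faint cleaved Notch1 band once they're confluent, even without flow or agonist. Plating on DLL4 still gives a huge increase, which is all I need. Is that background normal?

Yes, that's normal. Confluent endothelial cells present DLL4 and JAG1 to their neighbours, so contact alone produces some Notch1 cleavage. With a huge increase on DLL4, your assay is working as it should.

Just keep confluence and time since feeding consistent, since both can shift the baseline. If you ever need to show that the band is specific, overnight treatment with 10 µM DAPT should largely remove it.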